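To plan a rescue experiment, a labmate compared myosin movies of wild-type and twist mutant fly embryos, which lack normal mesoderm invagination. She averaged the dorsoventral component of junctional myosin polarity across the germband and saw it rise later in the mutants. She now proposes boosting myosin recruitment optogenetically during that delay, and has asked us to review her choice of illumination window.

Before choosing a window, establish that there is a shortage to rescue. Invagination drags junctions towards the dorsoventral axis. Without it, normally enriched junctions may remain oblique and contribute less to her score, so illumination could push myosin above normal levels.

She can settle this with the existing movies, provided that dosage and imaging match and time runs from extension onset. For every cell, she should fit junction intensity to m + a·cos2θ + b·sin2θ, where θ is the angle to the anteroposterior axis. She should then take A = √(a² + b²), averaging only afterwards so that scattered orientations cannot cancel. Tilt gets its own curve, |½·atan2(−b, −a)|.

A recruitment rescue is justified where A, dA/dt or mean density lags, judged by confidence intervals across embryos. If tilt alone differs, restoring the pull is the more relevant experiment. Laboratories have reached differing conclusions about whether pulling recruits myosin, so she should check how large a deficit her own intervals still permit before dropping the idea.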